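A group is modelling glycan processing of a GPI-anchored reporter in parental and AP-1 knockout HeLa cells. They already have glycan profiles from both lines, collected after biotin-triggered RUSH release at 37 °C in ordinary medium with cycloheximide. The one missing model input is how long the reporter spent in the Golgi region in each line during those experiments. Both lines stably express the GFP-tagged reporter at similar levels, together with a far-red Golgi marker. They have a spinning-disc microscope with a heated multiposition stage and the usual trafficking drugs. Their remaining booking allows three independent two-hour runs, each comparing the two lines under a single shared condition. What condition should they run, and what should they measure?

The number the model needs belongs to experiments that have already happened, in which the reporter was released by biotin at 37 °C with cycloheximide. Anything that changes transport would give a residence time for a different journey from the one that produced those glycans.

A 20 °C block would sharpen the starting point, but it would load the late Golgi and skip part of the transit. Nocodazole would give convenient ministacks while altering their organisation, possibly differently in the knockout. Lowering biotin would stretch out release, while raising it beyond saturation would gain little and otherwise risk changing the cargo load. The original dose is the relevant one.

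Without a block, arrival and departure overlap, so the fall from peak brightness could make slow ER export look like slow Golgi exit. That can be handled in the analysis. The area under the Golgi fluorescence curve, divided by the total fluorescence that passes through, gives mean residence time even when arrival is spread out. Cycloheximide keeps that pool finite, and similar expression makes unequal saturation unlikely.

Frames every ten minutes would blur the rise, whereas frames every few seconds would bleach the reporter for little benefit. Two minutes should suit a transit lasting tens of minutes. Two hours should capture most of the wave, although a very slow knockout would leave a tail. Reporter returning in nearby endosomes could inflate late values, but a tight marker mask should limit that.

I would run all three sessions in the original medium at 37 °C, with the same biotin and cycloheximide and no trafficking drugs. Image both lines side by side, taking whole-cell stacks every two minutes from just before release. Measure background-corrected GFP within the far-red mask as a fraction of whole-cell GFP, integrate over time, and divide by the fraction released from the ER, treating each run as one replicate. Check that the Golgi signal approaches baseline, and report a lower bound if it does not. I am confident in the condition and moderately confident in the absolute times.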